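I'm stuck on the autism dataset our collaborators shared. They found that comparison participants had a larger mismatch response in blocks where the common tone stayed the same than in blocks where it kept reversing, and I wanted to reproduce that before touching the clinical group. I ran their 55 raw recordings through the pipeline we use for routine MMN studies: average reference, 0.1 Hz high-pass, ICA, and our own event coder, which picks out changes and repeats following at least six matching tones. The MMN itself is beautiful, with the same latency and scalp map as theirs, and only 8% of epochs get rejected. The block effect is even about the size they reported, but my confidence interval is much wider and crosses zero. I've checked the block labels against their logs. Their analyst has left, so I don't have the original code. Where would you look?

I'd look at your event coder first. Requiring six matching tones can discard most of the experiment before artefact rejection starts, and those losses won't appear in your 8%. In a random sequence with 80% standards, only about a quarter of deviants qualify, against nearly two thirds with a two-tone minimum, and reversing blocks may fare worse. Even 50 to 60 trials per cell can give a lovely overall MMN yet miss the difference between blocks, which is smaller and has about twice the measurement error. That fits getting their effect size with a wider interval.

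Count the standards and deviants presented, selected and retained for each person and block type, and compare with any counts they reported. The smallest cell contributes most of the noise. Then recode from the logs with everything else fixed, taking changes after at least two matching tones as deviants and the third tone of each run as the standard. Two isn't necessarily optimal, so keep four and six as sensitivity checks. You can reuse your ICA solutions. If the interval narrows while the estimate holds, you've probably found it. Shorter runs may shrink the MMN itself, so judge by the block contrast, and check that it survives adjustment for run length and pitch.

If counts are already healthy, plot each person's block effect. A few extreme values would send me to those recordings for bad channels or drift. If the scatter is general, try a 0.5 Hz high-pass, since 0.1 Hz lets through slow noise, but check the waveforms because stronger filtering can distort components and shift effects. Match their reference, electrodes and window. Failing those details, use mean amplitude over a frontocentral cluster that includes central sites, with the window chosen from the MMN pooled across blocks and covering latencies around or just before 200 ms. Also confirm that your interval comes from within-person differences, and that you aren't comparing it with their standard errors.

Should the gap persist, ask the collaborators for leftover averaged files or the statistics spreadsheet. Averages often store trial counts, which can reveal the selection rule without any code. Otherwise, fit a mixed model to all clean trials, with run length as a covariate and participant slopes for the contrast. Log the variants you try, and freeze the pipeline before opening the clinical group.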